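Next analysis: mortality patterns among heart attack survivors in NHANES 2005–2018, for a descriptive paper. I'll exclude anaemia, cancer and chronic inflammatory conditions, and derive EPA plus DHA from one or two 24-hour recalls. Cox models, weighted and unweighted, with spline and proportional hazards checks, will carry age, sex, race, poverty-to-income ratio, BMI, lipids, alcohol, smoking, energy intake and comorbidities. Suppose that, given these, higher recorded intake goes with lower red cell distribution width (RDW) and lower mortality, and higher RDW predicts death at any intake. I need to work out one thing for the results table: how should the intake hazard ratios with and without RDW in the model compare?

Let's draw two links: higher intake goes with lower RDW, and lower RDW goes with lower mortality. Without RDW in the model, intake gets credit for that connection. With it, we compare people at equal RDW and remove that part.

What else differs between high and low consumers? They may be wealthier and eat better in ways our covariates miss. That could explain much of the association, and we cannot assume it cancels between models. But we have stipulated the associations given these covariates, and the paper is descriptive, so it limits causal wording without changing the expected direction. Likewise, one or two recalls measure usual intake poorly, but our premise already concerns recorded intake.

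We should also remember that adding a strong predictor can push a hazard ratio away from 1 through non-collapsibility. That is usually modest, and would win only if the link between intake and RDW were very weak.

So we expect a hazard ratio below 1 without RDW that moves towards 1 when RDW is added, probably modestly, say from 0.85 to 0.88 as an illustration. We should use identical participants and weights within each pair of models, and label the change as attenuation after RDW adjustment, without claiming mediation.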